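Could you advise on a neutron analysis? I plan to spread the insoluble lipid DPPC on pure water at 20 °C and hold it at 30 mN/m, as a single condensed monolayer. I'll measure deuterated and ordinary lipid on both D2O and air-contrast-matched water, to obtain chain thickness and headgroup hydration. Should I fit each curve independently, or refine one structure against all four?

A joint refinement imposes something on the data, namely that the samples are alike, and a wrong imposition reappears as error elsewhere. In animal tracking, for instance, insisting on Gaussian noise makes a model explain stray readings as changes of behaviour.

For that to hurt you, the structure would have to differ appreciably between contrasts. It can in polyelectrolyte/surfactant films, where patches beneath the monolayer may be prominent in two contrasts and undetectable in a third. But you have a simple monolayer, well below collapse, with nothing assembled underneath. This is where shared fitting is well established.

Refine all four together, since individual curves would leave thickness and hydration poorly determined. Share the structural parameters, give each contrast its own scattering length densities, and require equal molar amounts of chains and headgroups.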